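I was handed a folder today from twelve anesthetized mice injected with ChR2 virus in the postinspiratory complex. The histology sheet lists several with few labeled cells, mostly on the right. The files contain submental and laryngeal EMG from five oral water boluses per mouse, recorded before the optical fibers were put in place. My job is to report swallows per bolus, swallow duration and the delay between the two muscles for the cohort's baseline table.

Do the poorly labeled mice need special handling? Sparse, one-sided expression matters when light drives the complex. It can then bring on both muscles with the larynx peaking first, in bursts that fit inside the pulse and grow with it, and those need a category apart from swallows.

But the fibers were not yet in place for these recordings. Water evoked the responses through the normal sensory route, and nothing was activating ChR2. Partial recruitment by light cannot have occurred, so I can score these as ordinary water swallows.

First, I will rectify and smooth both channels with identical settings, so that processing does not shift one peak relative to the other. I will take a quiet stretch before each bolus as the baseline.

Second, I will mark each swallow as a paired submental and laryngeal burst following water delivery, using the same observation window throughout. I will look over the marks to remove movement artifacts and routine breathing activity on the laryngeal channel.

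Third, I will count swallows per bolus and measure each one from the start of the paired activity to its return to baseline.

Fourth, I will get the delay by subtracting the time of the submental peak from that of the laryngeal peak. I expect positive values, as in any normal swallow.

Fifth, if a mouse did not swallow, I will read its anesthesia log, because excessive depth can suppress the response. I will enter its count as zero and leave its timing measures blank.

Finally, I will average within each mouse and then summarize across mice, giving the spread and the number of animals behind each measure. All twelve belong in the same table, whatever their labeling.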